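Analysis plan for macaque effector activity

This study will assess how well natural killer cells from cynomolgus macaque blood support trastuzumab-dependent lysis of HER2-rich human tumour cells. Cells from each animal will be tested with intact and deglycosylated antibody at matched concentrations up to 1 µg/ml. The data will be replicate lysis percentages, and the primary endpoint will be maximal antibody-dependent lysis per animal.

We will subtract each animal's lysis in wells containing effectors and targets without antibody from both curves. Deglycosylated trastuzumab can trigger high-dose killing by primary human CD56+ cells, so using it as background risks understating the endpoint. That effect is known for one preparation and needs checking in macaques.

Effector-dependent lysis above baseline beyond replicate scatter will be reported as activity, without assigning a mechanism. The deglycosylated lot will count as a negative control only at concentrations where it matches baseline in every animal while intact antibody kills.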